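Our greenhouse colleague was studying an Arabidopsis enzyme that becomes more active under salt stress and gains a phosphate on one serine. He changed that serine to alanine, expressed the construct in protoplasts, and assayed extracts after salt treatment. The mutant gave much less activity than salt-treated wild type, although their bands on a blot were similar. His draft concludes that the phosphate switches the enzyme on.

Alanine may simply have broken the enzyme. It reportedly does so at Ser-505 of mammalian phospholipase D1, where glutamine blocks phosphorylation yet spares basal activity. One site cannot predict another, so he should test both replacements in unsalted protoplasts at matched expression. For each, he should divide mutant activity by wild-type activity after subtracting the empty-vector value from both. Only a mutant scoring near one, within replicate scatter, should go forward to salt treatment, however little its side chain resembles serine. If neither qualifies, these mutants cannot isolate the phosphate's role.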